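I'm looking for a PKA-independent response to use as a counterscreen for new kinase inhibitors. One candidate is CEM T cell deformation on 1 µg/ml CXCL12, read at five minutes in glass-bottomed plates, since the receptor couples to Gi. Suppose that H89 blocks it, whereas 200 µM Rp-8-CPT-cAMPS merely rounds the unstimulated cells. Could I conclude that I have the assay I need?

You would be treating a competitive antagonist's activity at rest as proof of its activity during stimulation. That holds only if the molecule it competes with stays low. If that molecule becomes more plentiful, the target can switch on with the drug still present.

For your antagonist the molecule is cAMP, and CXCL12 actually raises it in CEM cells within about 20 seconds, with help from calcium, regardless of Gi. The pattern you describe probably reflects PKA escaping inhibition. Adopt this counterscreen and you could throw away good PKA inhibitors for being unselective.

So no, you couldn't. When the antagonist touches only resting cells, weaken the stimulus three- to fourfold before deciding that H89 acts elsewhere. Coat at 0.3 µg/ml, pretreat with the same 200 µM for 30 minutes, and compare the shape change from each group's own baseline. Provided vehicle cells still deform, expect the antagonist to reduce that change, which would disqualify your candidate. I would call the response PKA-independent only if it persisted while a biosensor showed that PKA was suppressed.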